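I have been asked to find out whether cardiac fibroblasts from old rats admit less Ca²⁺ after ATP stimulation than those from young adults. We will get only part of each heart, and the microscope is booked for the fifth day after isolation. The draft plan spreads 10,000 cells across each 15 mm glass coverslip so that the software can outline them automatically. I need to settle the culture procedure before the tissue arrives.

The main thing is to seed those 10,000 cells in a single 10 µL drop, so that they grow close together. Density is attached cells divided by πd²/4. A drop with a diameter of 5 mm gives about 500 cells/mm², whereas the draft gives about 60.

Adult mouse cardiac fibroblasts kept that sparse on glass turn myofibroblast-like in roughly five days. Their angiotensin II-evoked release weakens, and entry can disappear. If rat cells behave similarly, I could get flat traces at both ages and wrongly decide that age makes no difference. The working target of 300 cells/mm² has only limited support in mouse cells, so I must verify it for rats and ATP.

I will pre-plate each non-myocyte fraction in a 25 cm² flask with 10% serum and change the medium at two hours. After 24 hours, I will trypsinize for about three minutes, wash, count, and adjust to 1,000 cells/µL. Each dry coverslip gets its central drop, at most about 6 mm wide. After one to two hours in a humidified incubator, with care that nothing dries, I will gently add 1–2 mL of medium. At least 24 hours before imaging, I will swap the serum for 0.01% bovine serum albumin.

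I will record from the interior of the patch, placing small regions inside individual cells by hand. First, though, I want a density series from young rats, with nuclear counts and parallel staining for α-smooth muscle actin. I will look for a release peak in Ca²⁺-free solution and a sustained rise on restoring 2 mM Ca²⁺, testing ATP and 100 nM angiotensin II on separate coverslips. The stain is only a correlate of weak signaling, and crowding will not protect against TGF-β.

Finally, both groups need matching culture age and density at imaging. Otherwise, slower growth of the old rats' cells could pass for a channel defect.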